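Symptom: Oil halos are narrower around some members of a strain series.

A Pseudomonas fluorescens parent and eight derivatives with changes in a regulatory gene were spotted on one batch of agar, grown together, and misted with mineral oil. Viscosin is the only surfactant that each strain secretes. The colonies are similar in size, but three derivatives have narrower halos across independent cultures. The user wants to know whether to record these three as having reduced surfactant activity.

Explanation: The width of a halo reflects both the activity of the secreted material and its ability to move across the plate. This becomes a problem when a panel contains chemically different surfactants. A molecule that lingers at the colony can then be underrated beside a more mobile one, and the spreading of colony extracts on Parafilm is needed as a second measure.

Here, every strain secretes viscosin alone, on the same agar. No strain gains an advantage by making a more mobile compound, so the ordinary reading applies and the halos are sufficient.

Action: Use photographs taken immediately after misting, and measure from the border of each colony to the outer border of its halo. Summarize at least three independent cultures per strain. Record a derivative as having reduced activity if it falls below the parent by more than replicate error, and leave closer values tied. Report the widths themselves, since a halo half as wide does not necessarily mean half as much viscosin.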